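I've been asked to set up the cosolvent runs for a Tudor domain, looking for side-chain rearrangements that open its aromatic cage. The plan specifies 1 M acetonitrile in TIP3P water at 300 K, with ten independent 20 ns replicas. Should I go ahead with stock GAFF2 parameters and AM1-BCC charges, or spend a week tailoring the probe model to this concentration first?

Twenty nanoseconds sounds brief, but I only need side-chain motions, and ten such replicas can capture those. What gives me pause is the heavy loading, since substances that prefer their own company can deliver less as more is packed in. Some gel films release less of a poorly soluble drug when loaded with more, probably because it precipitates inside.

My equivalent would be probes huddling together while the cage stays shut and looks unopenable. That is a risk with protonated isoindoline, which stacks despite its charge and needs a repulsive dummy atom at its ring centre. But stacking takes a flat aromatic face. Acetonitrile has no ring, is fully miscible with water, and is routinely used uncorrected for this very job. A week's tailoring would address a problem I don't have. I'll use the stock parameters, discard the first 10 ns of each replica, and cluster the cage conformations as usual.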